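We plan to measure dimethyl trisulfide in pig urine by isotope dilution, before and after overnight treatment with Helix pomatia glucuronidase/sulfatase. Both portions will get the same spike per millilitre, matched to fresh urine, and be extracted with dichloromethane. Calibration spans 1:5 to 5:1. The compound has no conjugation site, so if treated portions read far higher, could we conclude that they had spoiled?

Your inference uses a molecule's structure to rule out an effect of treating the whole sample. But a mixture may hold unidentified material that yields the molecule during treatment, and the product's structure won't reveal that.

In human urine, this treatment raises dimethyl trisulfide about sixteenfold, by an unknown route. I can only suspect the same in pigs, but you could be discarding sound samples, on readings beyond your calibration.

Odorants without a conjugation site can rise tenfold or more, so let measured release set the spike. Pilot several pigs' urines and make a separate standard mixture for treated portions, aiming at 1:1. Then run urine without enzyme, enzyme in buffered water, and treated urine with azide. If the rise needs both urine and enzyme and survives azide, report it as material released or formed by treatment.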